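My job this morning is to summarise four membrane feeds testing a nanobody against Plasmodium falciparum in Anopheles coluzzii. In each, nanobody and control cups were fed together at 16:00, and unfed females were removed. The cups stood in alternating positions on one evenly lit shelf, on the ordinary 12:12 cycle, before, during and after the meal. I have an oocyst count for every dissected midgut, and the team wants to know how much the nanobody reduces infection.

Normally I would compare engorged females fed at the same hour, an approach that fails if one group was darker around the meal. Darkness from a few hours beforehand until morning raises oocyst prevalence and intensity even when meals are similar, so dark controls can mimic blocking. Here, though, the cups alternated on one evenly lit shelf throughout. Nobody used darkness, but what the comparison needs is equal lighting, and I have that. I will go ahead with 100 × (1 − treated/control) for prevalence and mean count, checking each feed.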